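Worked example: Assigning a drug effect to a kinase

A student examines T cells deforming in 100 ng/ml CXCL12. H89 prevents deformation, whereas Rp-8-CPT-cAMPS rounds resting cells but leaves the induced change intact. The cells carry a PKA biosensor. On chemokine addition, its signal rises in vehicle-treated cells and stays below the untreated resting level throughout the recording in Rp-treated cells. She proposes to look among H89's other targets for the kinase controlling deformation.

A negative result with an Rp compound is misleading when stimulation supplies enough cAMP to outcompete it. This is possible even with Gi-coupled receptors, since CXCL12 causes a rapid, partly calcium-dependent cAMP increase in CEM T cells. When escape from inhibition is an open possibility, one retests with three- to fourfold less agonist.

Here, however, the biosensor shows that PKA remains suppressed at the full dose, in cells that go on to deform. The vehicle trace shows that the sensor can detect activation. The antagonist has done its job, so weakening the stimulus is unnecessary and the student's proposal is sound. She should proceed in the ordinary way.

1. She lists the kinases that H89 inhibits near her working concentration and keeps those expressed in her cells. Familiar candidates include ROCK, MSK1 and S6K1. ROCK is a sensible first choice because it regulates myosin contractility.
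2. She tests each leading candidate with two chemically unrelated inhibitors over a range of concentrations. She retains 100 ng/ml CXCL12, includes vehicle and H89 controls, and checks viability.
3. She measures roundness, defined as 4 × area/(π × major axis²), after about five minutes. Each drug gets its own unstimulated control, since cytoskeletal inhibitors often alter resting shape.
4. She verifies that each drug acts on its intended pathway. For ROCK, she can follow MYPT1 phosphorylation and ask whether H89 also reduces it.
5. She confirms the best candidate by knockdown or knockout, ideally restoring the response by re-expression.

The genetic confirmation deserves the most weight, because the new inhibitors will have secondary targets too. Meanwhile, she can report that deformation at this chemokine dose persists despite suppression of measurable PKA activity. She should show the biosensor traces beside the shape data, as they are what makes the negative result interpretable.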